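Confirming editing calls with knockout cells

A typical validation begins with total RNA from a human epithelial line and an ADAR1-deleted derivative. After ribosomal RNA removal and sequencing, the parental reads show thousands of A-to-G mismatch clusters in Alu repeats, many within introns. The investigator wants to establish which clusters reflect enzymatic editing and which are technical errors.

The appropriate negative control lacks both ADAR1 and ADAR2. Even in non-neural cells, ADAR2 alone can maintain almost half of clustered editing, mainly in introns, so surviving ADAR1 deletion does not make a call false.

Measure G/(A+G) in each well-covered cluster. Accept those falling by at least 85% in the double knockout, reject those essentially unchanged, and leave the others ambiguous. The single knockout measures only ADAR1 dependence.

Published findings vary. Check your own line by testing whether editing-type clusters still outnumber C-to-T and G-to-A clusters after ADAR1 deletion.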